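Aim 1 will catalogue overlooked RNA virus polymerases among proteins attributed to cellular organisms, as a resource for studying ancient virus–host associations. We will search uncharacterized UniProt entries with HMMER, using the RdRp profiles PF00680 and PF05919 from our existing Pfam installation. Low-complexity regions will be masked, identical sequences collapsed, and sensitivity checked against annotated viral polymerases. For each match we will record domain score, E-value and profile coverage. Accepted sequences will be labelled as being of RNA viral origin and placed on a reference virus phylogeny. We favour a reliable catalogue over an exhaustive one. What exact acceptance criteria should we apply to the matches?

My starting point would be Pfam's gathering thresholds plus a coverage requirement. Masking handles much of the compositional noise, collapsing duplicates limits redundancy, and known viral polymerases test sensitivity. None of that tests whether a convincing match is specifically an RNA virus polymerase.

What else in cellular proteomes could match? Reverse transcriptases share the palm fold and catalytic aspartate motifs with viral RdRps, and those from retrotransposons and group II introns are abundant among uncharacterized proteins. Their similarity reflects real homology, so a good E-value need not exclude them, and even rare cross-matches could contaminate a small catalogue. A virus-only phylogeny would hide the mistake by placing every sequence somewhere among viruses.

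PF05919 represents mitovirus polymerases, so I also expect plant mitochondrial hits. Those genomes contain real mitovirus-derived insertions as well as intron-encoded reverse transcriptase relatives, which means filtering by host or compartment would discard good discoveries. I'm sure of the shared ancestry, though I can't predict how often these particular profiles will cross-match. A claim of viral origin warrants testing that alternative directly.

I would require both sequence and domain gathering thresholds, an independent domain E-value of at most 1e-5, and at least 50% profile coverage spanning palm motifs A, B and C. Catalytic substitutions can be allowed, since ancient insertions decay. The decisive addition is to scan each candidate against all of Pfam, including reverse transcriptase profiles such as PF00078 and PF07727, retaining overlapping hits. I'd accept it only if the RdRp score beats every overlapping non-RdRp score by at least 20 bits. These numbers are conservative judgement calls, so I'd run known cellular reverse transcriptases through the same filter and tighten the margin until none passes. Only candidates clearing that final rule should receive the viral label and enter the tree.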